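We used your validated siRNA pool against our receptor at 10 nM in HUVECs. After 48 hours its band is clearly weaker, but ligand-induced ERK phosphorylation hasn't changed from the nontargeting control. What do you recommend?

Most likely, enough receptor remains to saturate ERK, which needs only a fraction of the receptors activated. Run a ligand dose response in both knockdown and control cells after about four hours in low serum without growth supplements. Compare phospho-ERK to total ERK near the half-maximal dose at 5, 10 and 30 minutes.

Quantify the knockdown against a dilution series of control lysate. If it is below about 90%, try 25 nM and 72 hours, matching the nontargeting control.

If signaling persists with deep knockdown and low ligand, a related receptor may be carrying it. A blocking antibody or selective inhibitor will help distinguish these cases: loss of signal implicates residual receptor, while an unchanged signal means you should knock down the other candidate, alone and together with yours.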